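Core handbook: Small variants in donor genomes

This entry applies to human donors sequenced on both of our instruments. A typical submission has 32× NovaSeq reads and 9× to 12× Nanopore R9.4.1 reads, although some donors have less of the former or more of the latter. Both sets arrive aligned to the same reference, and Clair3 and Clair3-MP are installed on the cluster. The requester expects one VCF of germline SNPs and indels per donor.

For a typical submission, make the VCF from Illumina alone. Including about 10× Nanopore can roughly triple the error, chiefly through indels, even if the model was trained on that mixture.

1. **Measure aligned depth for each platform.** A combined total hides the balance that determines whether more reads help.
2. **Take the better single-platform callset as the baseline.** This will usually be Illumina. Beating the weaker platform proves little.
3. **Choose the inputs by depth.** This step has the largest effect.
   - Below about 15× Illumina, use both, because even 10× Nanopore fills gaps in the evidence.
   - With sufficient Illumina and around 10× Nanopore, omit Nanopore. Its weak candidates and inconsistent repeat lengths obscure good calls.
   - For a small overall gain, pair 20× Illumina with about 20× Nanopore, or 30× with about 30×. Expect no gain at 50× Illumina.
   - If a donor has only Nanopore, request Illumina, which generally helps.
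4. **Ask which variants the requester needs.** Above roughly 15× Illumina, prefer Illumina-only indels, because they can deteriorate even while SNPs improve. Duplicated and poorly mappable regions are the exception, since long reads can be placed there. With 30× of each, errors in segmental duplications may fall by about half, but do not count on this with less. A VCF assembled from different callsets needs separate validation.
5. **Test on a truth sample excluded from training.** Downsample it to the donor's depths, then call each platform singly and both together. Score SNPs and indels separately, genome-wide and in homopolymers, tandem repeats and duplications, because averages conceal local losses.
6. **Calculate (1 − joint F1)/(1 − baseline F1).** Release joint calls only if this is below one for the requested variants.

These cutoffs rest on narrow evidence, and findings elsewhere are mixed. Repeat steps 5 and 6 whenever the chemistry or caller changes.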